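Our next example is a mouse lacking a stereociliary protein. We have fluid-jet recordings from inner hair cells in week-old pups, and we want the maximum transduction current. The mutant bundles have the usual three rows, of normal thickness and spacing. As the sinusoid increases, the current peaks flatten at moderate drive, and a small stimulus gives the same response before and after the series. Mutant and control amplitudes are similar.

When would we distrust that similarity? We would worry if extra or thickened rows made the bundle hard to move, so that it might split before all its channels opened. Then we would put an excitatory step between two safe bursts and compare their responses. But look at the anatomy here. These bundles are normally built, and they saturate without injury, so the sinusoid is enough. Average the saturated peak-to-peak current in each cell, compare the genotypes as usual, and report that their maximum currents are similar.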